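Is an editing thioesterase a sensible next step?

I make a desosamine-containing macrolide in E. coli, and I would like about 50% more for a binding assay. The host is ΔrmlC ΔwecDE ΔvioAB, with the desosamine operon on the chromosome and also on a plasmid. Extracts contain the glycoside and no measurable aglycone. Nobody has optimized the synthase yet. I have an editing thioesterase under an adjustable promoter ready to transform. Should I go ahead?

Yes, try it. An empty aglycone trace can be misleading when the host's own pathways are siphoning off TDP-4-keto-6-deoxy-D-glucose. In such strains, overall output can be badly depressed despite full conversion, and removing the competition is worth much more than adjusting the synthase. Your genotype shows that those pathways are already gone, and you have additional copies of the sugar operon too. That makes the synthase the natural next target.

Transform the construct and test a few induction levels, as the highest expression may not be the best. Run the parent with an empty vector alongside, using three independent cultures per condition and the same harvest time. Pick the condition with the highest absolute glycoside concentration. Keep measuring aglycone against its own standard, so that you notice if the improved synthase starts to outpace glycosylation.

A gain of around half is plausible, although it depends on the synthase. If you fall short and yours was refactored with replacement docking domains, restoring the native ones may add a little more.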